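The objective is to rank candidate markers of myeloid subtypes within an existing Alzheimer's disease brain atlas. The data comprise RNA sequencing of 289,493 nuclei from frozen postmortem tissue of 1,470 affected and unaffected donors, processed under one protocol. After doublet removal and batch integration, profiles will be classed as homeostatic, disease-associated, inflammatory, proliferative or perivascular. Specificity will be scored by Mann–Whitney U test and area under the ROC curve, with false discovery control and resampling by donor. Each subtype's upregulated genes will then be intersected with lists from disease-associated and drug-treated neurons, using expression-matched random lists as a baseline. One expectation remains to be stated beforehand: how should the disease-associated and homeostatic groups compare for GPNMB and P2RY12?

Let's start with the biology. P2RY12 belongs to the surveillance programme that microglia turn down on activation, while GPNMB rises with lipid handling and lysosomal activity around damaged tissue.

If we got this comparison wrong despite clean controls, where would we look? We would go back to nuclear isolation, because losing cytoplasmic RNA affects every donor, and neither resampling nor batch integration would reveal it. Some activation transcripts are underrepresented in nuclei, which could lower their marker rankings.

However, we are comparing each gene with itself across groups prepared identically. A shared loss weakens detection, whereas reversing the direction would require a large, subtype-specific difference in recovery. Both genes are detectable in human microglial nuclei, and frozen extraction largely avoids the activation caused by warm enzymatic dissociation. Preparation is therefore unlikely to create or reverse this contrast.

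We should expect higher GPNMB and lower P2RY12 in the disease-associated group than in the homeostatic group. With disease-associated nuclei as the positive class, the area under the curve should be above 0.5 for GPNMB and below 0.5 for P2RY12, although sparse counts may make the separation modest.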